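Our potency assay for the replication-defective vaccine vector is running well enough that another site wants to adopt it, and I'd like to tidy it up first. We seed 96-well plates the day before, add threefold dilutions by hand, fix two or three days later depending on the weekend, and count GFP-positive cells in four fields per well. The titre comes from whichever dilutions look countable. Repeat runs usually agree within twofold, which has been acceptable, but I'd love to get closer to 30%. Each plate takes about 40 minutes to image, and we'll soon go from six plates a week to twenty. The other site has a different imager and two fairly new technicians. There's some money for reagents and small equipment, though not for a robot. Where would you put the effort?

I would put the effort into a fixed incubation time and a fixed calculation, then add a reference standard to every plate. These are cheap and should remove much of the twofold spread.

Pick one endpoint, such as 48 hours plus or minus two, because GFP keeps accumulating and cells keep dividing between days two and three. Seeding Monday or Tuesday, infecting the next day and fixing Thursday or Friday avoids weekends. Replace "looks countable" with a validated window, initially about 2 to 20% positive. Add a nuclear stain, apply the Poisson correction and combine all qualifying wells, using the cell number at infection for the titre.

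Freeze a few hundred single-use aliquots of one vector lot at minus 80°C and report potency relative to it. This matters most for the transfer, because it cancels much of the difference between days, cells and imagers. Chart a second lot as an independent control. Share one cell bank too, with a fixed seeding density and passage range.

Spend the money on electronic multichannel pipettes. Make duplicate independent dilution series in a separate plate, transferring at least 20 microlitres and changing tips at each step. Fill edge wells with medium, and rest freshly seeded plates at room temperature for 20 to 30 minutes for an even monolayer.

Twenty plates would mean over 13 hours of imaging weekly. Try one 4x image per well, which usually captures more cells in less time, and skip dilutions that never qualify. Each site should set its threshold from uninfected wells by the same rule. If imaging remains limiting, an existing plate-loading cytometer is an alternative, though harvesting adds work.

Before handover, write down acceptance limits, such as replicate CV below 20% and the control within its established range. Have the new technicians train alongside you, then run three blinded samples on three days at both sites. A between-run CV under 30% is realistic, and averaging two or three independent runs will tighten the reported result further.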